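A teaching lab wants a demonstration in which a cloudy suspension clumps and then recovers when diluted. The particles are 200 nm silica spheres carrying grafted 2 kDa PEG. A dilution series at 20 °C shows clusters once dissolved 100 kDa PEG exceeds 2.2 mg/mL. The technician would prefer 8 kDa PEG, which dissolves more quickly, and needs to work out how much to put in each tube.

Free coils are excluded from the gap between neighboring spheres, so osmotic pressure pushes the spheres together. For hard spheres of radius R, this depletion attraction is about 2πRnδ² in units of kT, with n the chain number density and δ the coil radius.

At mass concentration c and molecular weight M, n scales as c/M and δ roughly as M^0.58. Holding the attraction constant gives an onset proportional to M^−0.16, only 1.5 times higher for 8 kDa.

That derivation assumes hard surfaces and dilute polymer. Small coils may penetrate a grafted layer, whose soft repulsion may also mask their short-ranged attraction. This explanation is untested, but the shortfall is large. For PEG-grafted polystyrene, expect to need 40–50 times the long-chain mass concentration.

Replace the calculated factor with that empirical one: 2.2 × (40–50) ≈ 90–110 mg/mL. This exceeds overlap, about 50 mg/mL, where dilute formulas fail.

The factor rests on thin evidence and may not transfer to silica. Check it by testing 0, 40, 60, 80, 100, 125 and 150 mg/mL from a 300 mg/mL stock, looking for sediment that redisperses on dilution.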